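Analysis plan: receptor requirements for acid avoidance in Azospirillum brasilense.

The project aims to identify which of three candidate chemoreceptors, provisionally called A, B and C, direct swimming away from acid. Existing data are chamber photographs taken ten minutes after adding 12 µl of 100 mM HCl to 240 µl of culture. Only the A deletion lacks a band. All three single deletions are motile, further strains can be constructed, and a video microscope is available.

Receptor assignments will rest on immediate escape at constant bulk pH. The photographs will establish only a requirement for banding, because their mixed dose of 4.8 mM may acidify the chamber and disrupt banding in a strain that steers normally. Complementation, salt and buffering controls would leave that ambiguity intact. We will titrate fresh and spent medium to measure the shift.

A microinjection needle will supply 25–100 mM HCl at approximately 0.4 picoliters per minute into 270 µl, without pushing cells. We will test wild type, a motile nonchemotactic control, and every single, double and triple deletion. Each will contribute at least three movies at 30 frames per second, spanning five seconds before insertion through 30 seconds after.

Elongated tracks will be counted in background-subtracted, 0.2-second projections and expressed as percentages of the preinsertion mean. Repeated-measures ANOVA will test the strain-by-time interaction.

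Escape lost only in combined deletions will indicate redundancy, and accelerated escape will suggest modulation. If the A deletion escapes normally, we will report A as dispensable for that response, whatever its photograph shows.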